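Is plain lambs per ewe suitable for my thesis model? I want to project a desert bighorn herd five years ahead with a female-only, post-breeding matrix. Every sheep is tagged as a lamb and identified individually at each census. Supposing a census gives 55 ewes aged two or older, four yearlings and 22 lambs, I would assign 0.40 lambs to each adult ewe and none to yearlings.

**Best answer:** Your tags give every sheep a known birth year, and that settles the matter. A yearling cannot slip into the ewe total when you identify each animal individually.

Four yearlings beside 55 ewes would make me pause in an ordinary visual survey. Those often record very few in desert bighorn, likely because observers mistake yearlings of either sex for adult females. When such counts stay below what earlier lamb crops should have supplied, there is reason to combine the classes and compensate in the matrix. In your herd, a count of four would simply reflect a small cohort, and your tag histories can show whether few lambs were produced or few remained a year later.

Your denominator contains only adults, so there is no dilution to undo. Use 22/55 = 0.40 for breeding females, and multiply by the female share of lambs, giving 0.20 daughters per ewe if the sexes are even. Estimate survival from the resightings, leave yearling reproduction at zero, and go ahead as planned.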